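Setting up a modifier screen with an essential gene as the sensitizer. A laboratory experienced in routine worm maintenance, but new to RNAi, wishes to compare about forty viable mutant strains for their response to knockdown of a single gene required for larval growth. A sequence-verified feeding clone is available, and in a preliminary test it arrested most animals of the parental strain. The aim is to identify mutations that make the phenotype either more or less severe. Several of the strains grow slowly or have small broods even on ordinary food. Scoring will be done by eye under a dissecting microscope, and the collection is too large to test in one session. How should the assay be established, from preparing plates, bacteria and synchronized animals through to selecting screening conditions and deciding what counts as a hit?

First weaken the RNAi until about half the parental animals arrest, so that changes in either direction are visible.

1. Pour NGM with 1 mM IPTG and 25 µg/ml carbenicillin. Refrigerate and use within two weeks.
2. Grow the clone and empty vector, both in HT115, overnight with ampicillin. Match densities, mix, seed, and induce overnight at room temperature.
3. Bleach well-fed adults and hatch overnight in M9. Start sickly strains earlier, with extra plates.
4. Pilot 100%, 85%, 67%, 50%, 25%, 10% and 0% clone, using about 50 L1s per plate at 20°C. If knockdown only just crosses the threshold for arrest, the phenotype may vanish by 50%, whereas a potent clone may need the lower doses. Choose a reproducible intermediate dose, plus a stronger one for suppressors.
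5. Screen eight to ten strains per session on duplicate plates at both doses and on vector, always including the parent on the same plate batch.
6. Score blind for the fraction reaching L4 or beyond, once that strain's vector controls are young adults. Recheck a day later to distinguish delay from arrest.
7. Normalize to each strain's vector control, then compare with that session's parent. Set the hit threshold from pilot variability, for example a 25 percentage point difference reproduced on three days.

Confirm hits with a full dilution series and a second allele or rescue. Also test an unrelated clone, such as dpy-13, because mutations that alter RNAi efficiency will masquerade as modifiers.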